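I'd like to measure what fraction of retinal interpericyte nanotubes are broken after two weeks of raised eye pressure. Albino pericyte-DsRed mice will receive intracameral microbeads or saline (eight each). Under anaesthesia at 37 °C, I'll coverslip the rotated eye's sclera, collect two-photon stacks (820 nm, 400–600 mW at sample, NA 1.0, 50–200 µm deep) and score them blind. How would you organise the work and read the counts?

Let's start with the light dose. Assuming 80 MHz and 150 fs pulses, 400–600 mW gives 5–7.5 nJ per pulse, or roughly 10¹³ W/cm² at an unscattered focus, which is enough to cut tissue. Live imaging usually uses tens of milliwatts. Ten times that power gives a hundred times the two-photon excitation, and damage rises at least as steeply.

Could the tissue protect us? Albinism removes melanin heating, but not nonlinear damage. Even if only a fifth of the light reaches the focus through the sclera, we have 80–120 mW on submicrometre tubes, which could break during the first stack. We cannot simply subtract the saline counts, because pressure-stressed tubes may break more easily.

As planned, our counts would probably mix existing breaks with laser damage, so we should lower the power first. We can start around 20–50 mW, use the minimum that resolves tubes at each depth, and check that repeated stacks add no breaks in either group. Unimaged, fixed retinas from both groups will test for first-pass damage. Then we confirm raised pressure, sample matched regions, and compare broken over total tubes per mouse, scoring dim tubes as unresolved. We can attribute an excess to pressure if it also appears in unimaged tissue.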